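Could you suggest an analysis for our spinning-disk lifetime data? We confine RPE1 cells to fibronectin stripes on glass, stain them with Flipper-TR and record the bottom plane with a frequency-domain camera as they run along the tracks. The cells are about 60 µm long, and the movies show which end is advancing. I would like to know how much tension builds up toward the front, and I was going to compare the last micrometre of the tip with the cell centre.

Compare the front with the rear instead. On glass, the outer 1–2 µm reads high even at retracting edges, probably because the optical section there includes unadhered membrane, which reads about 0.25 ns above adhered membrane. A spinning disk mixes them too, so tip minus centre can be positive without any gradient.

Protrusion produces a roughly linear decline over 10 µm or more, totalling only about 0.2 ns. Draw matched regions 10 µm deep at both ends and calculate mean front lifetime minus mean rear lifetime for each cell. Both regions contain the rim, so it approximately cancels.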